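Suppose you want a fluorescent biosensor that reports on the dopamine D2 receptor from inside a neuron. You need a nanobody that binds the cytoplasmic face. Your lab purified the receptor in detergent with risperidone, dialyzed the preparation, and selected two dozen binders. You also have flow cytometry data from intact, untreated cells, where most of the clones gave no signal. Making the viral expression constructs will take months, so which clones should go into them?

You may be tempted by the nonstainers, but some could bind the outside and need a drug in the pocket, often the one you dialyzed away. Those would fail as cytoplasmic sensors. So first restain every clone on intact cells with vehicle, risperidone itself, an agonist, and two different antagonists. Hold each ligand at saturation, typically 5 µM, right through acquisition, and treat receptor-negative controls identically. Specific staining in any condition takes a clone off your sensor shortlist. Then test the remainder on permeabilized cells, and build only from those that bind there.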